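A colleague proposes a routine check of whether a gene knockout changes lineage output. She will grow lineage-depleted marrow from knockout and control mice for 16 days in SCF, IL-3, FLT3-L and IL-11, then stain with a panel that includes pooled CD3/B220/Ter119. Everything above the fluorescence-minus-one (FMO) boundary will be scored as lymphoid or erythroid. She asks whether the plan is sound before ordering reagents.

Scored this way, the experiment could report lymphoid or erythroid differentiation that never occurred, while undercounting lineage-negative cells. By day 16, mast cells can dominate such cultures, and they can take on a broad, dim stain by binding antibodies nonspecifically. An FMO contains none of the pooled antibodies and so misses this background. A difference in mast cell numbers between genotypes could then pass for a lineage bias.

She should order controls matching each pooled antibody in isotype and fluorochrome. For each genotype, she should substitute them for the pool at the same concentrations, in an otherwise complete panel handled like the other tubes. She should also give FcεR1α its own channel beside CD11b/Gr-1, and split the lineage-negative count by FcεR1α status.

Fresh marrow should be stained to verify that real positives exceed the final boundary, since a raised gate can lose dim ones and isotypes only approximate the stickiness of the real reagents.

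My recommendation is to proceed with these additions, gating above the isotype tube's dim population wherever it exceeds the FMO and keeping the FMO gate where they agree.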